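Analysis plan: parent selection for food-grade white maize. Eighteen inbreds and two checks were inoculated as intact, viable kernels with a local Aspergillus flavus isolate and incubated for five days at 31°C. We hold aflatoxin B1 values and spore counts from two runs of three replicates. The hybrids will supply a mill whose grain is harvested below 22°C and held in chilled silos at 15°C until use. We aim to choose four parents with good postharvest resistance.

The usual approach ranks lines at 31°C alone, which can overstate resistance where grain gets hot, because a resistant line may become as contaminated as a susceptible one at 35°C. This mill's grain is harvested cool and stays chilled, so a second, hotter screen is unnecessary. We will therefore use the existing data. After confirming that the resistant and susceptible checks separate, we will analyse log-transformed toxin values by entry, with run as a block, and advance the four lowest lines, reviewing their spore counts separately.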